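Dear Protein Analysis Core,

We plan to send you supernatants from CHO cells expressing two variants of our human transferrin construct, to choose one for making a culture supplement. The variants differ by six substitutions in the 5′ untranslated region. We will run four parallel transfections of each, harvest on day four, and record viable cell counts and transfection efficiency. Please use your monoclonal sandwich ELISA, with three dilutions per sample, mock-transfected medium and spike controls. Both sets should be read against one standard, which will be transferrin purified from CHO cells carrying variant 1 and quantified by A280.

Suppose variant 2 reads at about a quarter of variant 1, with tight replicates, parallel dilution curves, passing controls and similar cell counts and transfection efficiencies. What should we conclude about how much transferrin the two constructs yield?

Your six substitutions lie outside the coding sequence, so I expect both constructs to secrete the same mature protein. A monoclonal sandwich can underread a variant whose epitope has changed, but here the epitopes should be identical, making variant 1 a suitable standard for both. Even if a substitution created an upstream start codon in frame, the extension would sit ahead of the signal peptide and should either leave with it or reduce secretion.

I do wonder whether the same polypeptide could look different to the antibodies, since transferrin changes shape when it binds iron. At a plausible transient yield of 10 mg per litre, though, it would offer only about 0.25 µM of binding sites, while CHO media generally contain micromolar iron or more. I would not expect the stronger culture to exhaust the supply and end up with a different form. Glycosylation should also be similar with the same host, medium and harvest day. For either to explain your result, at least three quarters of the variant 2 signal would have to vanish through that modification alone.

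The A280 value could be off by perhaps tens of percent because of bound iron or impurities. That would shift both absolute concentrations by the same factor and leave their ratio intact. Parallel dilutions and good spike recovery argue against a hook effect or interference from the medium, and the mock covers background. Similar cell counts and transfection efficiencies leave little room for a fourfold difference in the number of producing cells.

By contrast, a fourfold change in expression is well within reach of six bases in a 5′ untranslated region. They could weaken the start codon context, stabilize a hairpin or introduce a short upstream reading frame. The ELISA won't say which, but your choice does not depend on knowing.

I would conclude with high confidence that variant 2 really yields about a quarter as much secreted transferrin by day four under these conditions, and I would choose variant 1 for your supplement.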